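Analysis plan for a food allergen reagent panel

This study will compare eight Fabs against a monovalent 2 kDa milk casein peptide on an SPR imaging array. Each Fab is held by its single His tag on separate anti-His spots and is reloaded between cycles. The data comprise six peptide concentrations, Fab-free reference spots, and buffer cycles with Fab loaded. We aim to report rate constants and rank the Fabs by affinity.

After subtracting references and blanks, we will exclude reference binding and inspect each Fab for downturns or negative tails that grow with concentration. Fabs showing neither will receive global 1:1 fits.

The others will receive separate fits, because peptide binding can apparently release His-captured Fab. Blanks miss this loss, so global fitting could rank clones partly by their retention on the array.

Association will be cut before the downturn and fitted to R = Req × (1 − exp(−kobs × t)). Regressing kobs on molar concentration C will give ka as the slope. Dissociation, timed from injection end, will follow R = A × exp(−kd × t) + offset, with negative offsets permitted. KD will equal kd/ka. For unresolvably fast rates, we will report only KD, fitting pre-downturn plateaus to Req = Rmax × C/(KD + C).

Because this workaround lacks independent validation, we will require linear kobs plots, intercepts compatible with kd, concentration-independent kd, patternless residuals, and stability after shifting windows and omitting the highest concentration. Failures will be repeated with biotin capture. We will report exclusions, format and capture method.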